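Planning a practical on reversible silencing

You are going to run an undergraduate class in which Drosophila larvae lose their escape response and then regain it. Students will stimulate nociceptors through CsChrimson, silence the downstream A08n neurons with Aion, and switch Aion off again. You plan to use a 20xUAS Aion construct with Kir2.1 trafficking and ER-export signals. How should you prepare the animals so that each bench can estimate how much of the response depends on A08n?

Change the construct to 5xUAS before expanding the stocks. At 20xUAS, Aion with these signals in A08n impairs the response before any blue light is given. Blue light still inhibits what remains, so the practical can appear to work while every bench calculates its estimate from an abnormal starting value. The 5xUAS version is enough for silencing.

1. Obtain or build 5xUAS Aion with the same signals. The pUAST-attB vector inserted at attP2 is suitable.

2. Set up the experimental cross alongside driver-only and effector-only controls. All three groups need CsChrimson in their nociceptors.

3. Rear the larvae in darkness at 25 °C on yeast paste containing 5 mM all-trans-retinal. Use them about 96 hours after egg laying, and handle them under dim red light.

4. Rehearse in the teaching room. Stimulate the nociceptors without opening Aion, and compare the responses of the three groups.

5. If the Aion larvae differ from the controls, block stray light from windows and screens, close the channel with 595 nm light at 7 mW/cm², and retest. If behavior recovers, improve the room's light control. If it does not, try lower expression and repeat the comparison.

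6. Once the baselines match, open Aion with 460 nm light at 0.08 mW/cm² for about 30 seconds. This dim exposure avoids activating CsChrimson. Measure the response again.

7. Close Aion with the 595 nm light and take a final measurement. Leave 30 seconds of darkness between steps so that CsChrimson recovers.

Put both control groups on the students' worksheet, and expand the line for the class once it shows a normal baseline, inhibition after opening and recovery after closing.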